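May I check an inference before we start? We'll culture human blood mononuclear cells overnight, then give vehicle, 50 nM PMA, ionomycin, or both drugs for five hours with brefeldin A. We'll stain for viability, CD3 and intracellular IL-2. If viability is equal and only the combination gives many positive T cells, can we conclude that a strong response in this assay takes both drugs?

A claim that two signals are required always makes me ask which stage of the response it refers to. Such claims go wrong when they are moved from an end product to an upstream event that needs less. At 30 minutes, for example, your dose of PMA activates NF-κB by itself in essentially all T and B cells, although monocytes show little response.

You are measuring the end product itself, however, and drawing your conclusion about that same product. Strong IL-2 transcription needs calcium-dependent NFAT alongside AP-1 and NF-κB, so this is exactly the setting in which the textbook rule holds. Your single-drug tubes provide the necessary comparisons. Run it as planned and, given that result, report that robust IL-2 production required both PMA and ionomycin.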